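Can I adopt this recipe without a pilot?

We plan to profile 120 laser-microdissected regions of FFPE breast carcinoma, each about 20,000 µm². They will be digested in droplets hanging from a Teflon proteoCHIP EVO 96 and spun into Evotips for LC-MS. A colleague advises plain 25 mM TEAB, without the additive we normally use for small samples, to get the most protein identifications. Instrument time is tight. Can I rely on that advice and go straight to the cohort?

Adopt it as your default, but run one small check first, because results on omitting the detergent dodecyl maltoside (DDM), which I take to be your additive, differ between labs.

Your colleague has good grounds. With microdissected FFPE breast cancer tissue in this hanging-droplet and Evotip workflow, protein and peptide identifications peak when there is no DDM. Although it is meant to limit adsorption, even 0.02% lowers the totals, and they fall further towards 0.2%. Adding it after decrosslinking doesn't avoid the loss. The reason remains unsettled.

The check takes ten injections:

1. Cut at least ten matched regions from a block you can spare.
2. In a single batch, prepare half in 25 mM TEAB and half in the same buffer with 0.02% DDM. Keep detergent out of the enzyme stock.
3. Search each condition separately, so that identifications aren't transferred between them.
4. Compare protein groups, peptides and counts of the proteins your project depends on.

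Unless DDM improves the identifications you need by more than the replicates vary, run all 120 regions without it.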